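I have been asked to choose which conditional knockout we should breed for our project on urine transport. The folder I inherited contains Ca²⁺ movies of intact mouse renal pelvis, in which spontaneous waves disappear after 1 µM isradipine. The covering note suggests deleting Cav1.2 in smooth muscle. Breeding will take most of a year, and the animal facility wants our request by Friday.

Before choosing a gene, I need isradipine, nicardipine and the T-type blocker TTA-A2 compared in separate pelvises, from 1 nM to 10 µM in tenfold increments, with vehicle controls. These movies cannot single out Cav1.2, because isradipine inhibits T-type channels too, and nicardipine at that dose might have spared the waves. If both dihydropyridines reduce frequency and spread at submicromolar levels, I will prioritise L-type genes. If only isradipine does, the less sensitive Cav1.3 and T-type channels both stay on my shortlist. A TTA-A2 effect would strengthen the T-type case without excluding Cav1.3.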